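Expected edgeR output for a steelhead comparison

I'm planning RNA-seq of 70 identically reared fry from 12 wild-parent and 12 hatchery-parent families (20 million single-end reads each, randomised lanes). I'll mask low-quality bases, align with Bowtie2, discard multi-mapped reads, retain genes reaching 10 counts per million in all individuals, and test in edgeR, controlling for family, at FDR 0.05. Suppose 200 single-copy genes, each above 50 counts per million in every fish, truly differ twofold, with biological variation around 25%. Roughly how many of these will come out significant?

I'll begin with how much information each gene carries. At 50 counts per million and 20 million reads, I get about 1,000 counts per fish, or 500 if only half the reads are assigned. Counting noise is then roughly 3 to 5%, small beside 25% biological variation. These genes are single-copy, so discarding multi-mapped reads should cost them little.

Could the filter hide real differences? Requiring 10 counts per million in every fish would remove weakly expressed genes and those switched off in one group. But these 200 exceed the cutoff fivefold in every fish, so none is lost. The filter also changes the number of tests, though only modestly for this purpose. With roughly 5,000 to 15,000 genes retained and about 200 discoveries, the p-value threshold would lie around 0.002 to 0.0007.

I also need to allow for siblings not being independent. Taking the cautious case, in which all the variation lies between families, I have 12 replicates per group. The standard error of the natural-log ratio is roughly 0.25 × √(2/12), or 0.10, while a twofold change is 0.69. That is nearly seven standard errors, against a threshold of roughly 3.3 to 4. The variation would have to approach double the stated value before I lost about half of the genes. Because family is nested within parental origin, I'd control for it by summing siblings' counts into 24 family samples, since a separate fixed term for every family would be confounded with origin.

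I expect essentially all 200 to come out significant, most likely 195 to 200. The full list may also contain up to roughly ten false positives, plus any other genes that truly differ.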